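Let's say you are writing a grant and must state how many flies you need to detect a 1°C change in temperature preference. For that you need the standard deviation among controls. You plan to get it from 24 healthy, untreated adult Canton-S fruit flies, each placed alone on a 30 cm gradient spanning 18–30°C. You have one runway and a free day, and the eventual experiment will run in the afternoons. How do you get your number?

The usual move is to borrow the half-hour wait from group assays, but that spreads your flies over twelve hours. Canton-S flies choose warmer temperatures as the day passes, so your standard deviation would include the daily rise along with the variation you wanted. You then square it, and end up requesting too many flies.

On a 30 cm gradient, single Canton-S adults give much the same average at three minutes as at 10–20. So release each fly, record the temperature where it is at three minutes, and retrieve it. Even with two minutes of handling, all 24 fit between 2:30 and 4:30, the window you will also use later.

Call their standard deviation s and your target difference d. For 80% power at a two-sided 5% level, you need roughly 16s²/d² flies per group.

Your eventual treatment could change settling speed, so budget for reading about 12 treated flies and 12 controls at 3, 10 and 20 minutes. Then base the proposal on the afternoon, three-minute standard deviation.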